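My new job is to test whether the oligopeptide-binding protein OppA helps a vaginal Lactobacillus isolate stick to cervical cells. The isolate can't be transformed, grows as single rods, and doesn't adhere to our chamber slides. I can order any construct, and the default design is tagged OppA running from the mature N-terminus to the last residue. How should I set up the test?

Background sticking to the slides is no concern with this isolate. Without genetics I'll need a competitor, and the default leaves every region of the molecule in place. A plug only works if its exposed end is inert, since otherwise it becomes an adaptor for whatever it should keep out.

OppA sitting on a cervical cell might pick up passing rods. Counts would be inflated, and I could declare a working adhesin irrelevant. Full-length protein can bridge lactobacilli to cells at over ten times the usual level, though I don't know that it will in this isolate.

I'll order two constructs, the default and the predicted substrate-binding domain without the N-terminal region. Flow cytometry must show the short one binding cervical cells, with bacteria no brighter than with antibody alone, or I'll redraw its boundaries. That will be my competitor, starting at 0.1–10 µg/ml for an hour with the bacteria, while adjacent chambers receive full-length OppA or an unrelated protein.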